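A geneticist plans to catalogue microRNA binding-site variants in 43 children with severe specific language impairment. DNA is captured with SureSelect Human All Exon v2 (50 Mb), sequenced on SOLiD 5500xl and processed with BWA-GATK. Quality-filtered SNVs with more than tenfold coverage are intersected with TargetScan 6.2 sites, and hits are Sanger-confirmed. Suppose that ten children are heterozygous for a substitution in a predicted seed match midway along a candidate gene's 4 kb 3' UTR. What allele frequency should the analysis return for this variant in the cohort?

The variant lies about 2 kb from either end of the 3' UTR, and this capture kit is designed chiefly around coding exons. Captured fragments are only a couple of hundred bases long, so useful coverage extends roughly 100 to 200 bases beyond a bait. That would reach microRNA sites just after the stop codon, but this site is about ten times farther away.

The true allele frequency is 10 of 86 chromosomes, or 11.6%, assuming an autosomal gene and no other carriers. Recovering that figure requires adequate coverage in all 43 children. Here, the position will probably receive only occasional off-target reads, well short of the tenfold threshold. The variant will therefore never reach the TargetScan intersection, and Sanger sequencing cannot rescue it because only hits are followed up.

The analysis will most likely return no record of the variant and no allele frequency. Reading that absence as 0% would be a mistake, since the children were effectively never genotyped there. The main exception would be a bait that happens to cover the position, for example because it overlaps another transcript's coding exon.

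Before sequencing, the geneticist should intersect the kit's target coordinates with the TargetScan sites to see which can be screened. A broad catalogue needs UTR-inclusive capture or whole-genome sequencing. For this particular site, PCR and Sanger sequencing of all 43 children should give the expected 11.6%.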